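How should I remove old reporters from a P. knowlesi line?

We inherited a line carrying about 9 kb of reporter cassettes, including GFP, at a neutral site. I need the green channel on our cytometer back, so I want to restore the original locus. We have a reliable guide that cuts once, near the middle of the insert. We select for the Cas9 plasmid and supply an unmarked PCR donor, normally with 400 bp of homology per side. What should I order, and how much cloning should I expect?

Order primers for arms of 800 bp or more, and use the guide you already have.

Your homology will start about 4.5 kb from the break on either side. Next to a break, 400 and 800 bp perform much alike. At your distance, the longer arms could make the difference between a small minority of edited parasites and roughly half.

People used to other organisms may suggest two guides or hundreds of clones. However, the edited fraction in P. knowlesi declines quite gently with distance. The likely explanation is that it has no canonical end joining. Most cut parasites that fail to use the donor die, so even infrequent repair can account for much of the surviving culture.

Here is how I would do it.

1. Amplify at least 800 bp of native sequence from each side of the insert, checking that each arm starts within 5 kb of the cut.
2. Join the arms using nested primers, including any native sequence you need to put back. You should be comfortably under the practical PCR donor limit of about 6 kb.
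3. Transfect and select normally, then give the culture two to three weeks to reach 1% parasitaemia. Slow recovery does not tell you how many survivors are edited.
4. Run the recovered culture on the cytometer with a DNA stain in another channel and the parent line as a control. The share of parasites that have lost GFP estimates the edited fraction, p. A junction band cannot supply this number.
5. Screen at least ln(0.05)/ln(1 − p) clones for 95% confidence of finding one. That is five if half are edited, and 8-12 leaves spares.
6. Verify both ends of the repair and the absence of the cassettes.

The evidence behind these expectations is narrow and does not extend beyond 5 kb, so trust your cytometer over my estimate.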